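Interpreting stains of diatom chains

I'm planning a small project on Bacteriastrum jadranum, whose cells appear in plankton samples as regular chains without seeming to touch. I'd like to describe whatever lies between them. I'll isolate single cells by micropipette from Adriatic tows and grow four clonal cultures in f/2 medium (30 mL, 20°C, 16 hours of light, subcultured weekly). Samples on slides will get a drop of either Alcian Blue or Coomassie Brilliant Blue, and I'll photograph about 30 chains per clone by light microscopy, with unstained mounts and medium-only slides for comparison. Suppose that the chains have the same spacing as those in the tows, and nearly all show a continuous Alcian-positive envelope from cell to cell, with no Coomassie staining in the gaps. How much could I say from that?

Alcian Blue binds acidic polysaccharides carrying carboxyl or sulfate groups, while Coomassie stains protein. A continuous Alcian-positive envelope therefore reveals material that is too transparent to see in unstained mounts. Dye can precipitate in seawater, but precipitate would also appear on the medium-only slides and would not consistently form an envelope following each chain.

Could the envelope be a product of culturing? Rich medium can change how much polysaccharide diatoms release, but the cultured chains have the same spacing as the wild ones, and something must already hold those wild cells apart and in line. Finding the envelope in nearly all chains of four clones makes it much more likely to be their normal structure. The lack of Coomassie staining argues against abundant protein in the gaps, though small amounts could go undetected.

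You could say that the apparently separate cells are enclosed and linked by a continuous extracellular jacket rich in acidic polysaccharide, with no protein detectable by this stain, and that this jacket very probably maintains the chain and its regular spacing.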